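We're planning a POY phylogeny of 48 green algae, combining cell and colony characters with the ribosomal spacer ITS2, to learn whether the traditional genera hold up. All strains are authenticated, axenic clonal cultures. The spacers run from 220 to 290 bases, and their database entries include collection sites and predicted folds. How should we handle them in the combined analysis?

Most people would first ask about sequences from contaminating algae, but your pure clonal cultures answer that.

I would look instead at the unequal lengths, which leave the matching of positions open to choice. When that choice is scored jointly with a second body of evidence, it tends to favor matches that agree with the second body.

If colony form helped define your genera, then under direct optimization it could also steer the spacer alignment, making those genera look sounder than they are. This is known from limited work on arthropod rRNA, so treat it as a possibility to test in ITS2.

Wherever the folds are reliable and compensatory changes confirm the stems, fix those positions as prealigned, with equal costs and gaps as a fifth state. Let POY align only the doubtful regions, each separately, joining a variable stem tip to its loop and never mixing different helices. Add morphology at weight one. Then run the spacer alone, and the combined data without constraints. If strong spacer clades vanish in the unconstrained run while its alignment changes with morphology, base your assessment on the constrained analysis.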